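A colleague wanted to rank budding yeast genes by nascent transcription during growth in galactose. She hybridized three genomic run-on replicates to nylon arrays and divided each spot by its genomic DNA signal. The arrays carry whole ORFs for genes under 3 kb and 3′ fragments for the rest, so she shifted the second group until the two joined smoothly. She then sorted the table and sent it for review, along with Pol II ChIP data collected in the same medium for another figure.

Before sorting, subtract the difference between the run-on and ChIP length curves, fitted separately for each probe design. Your shift closes the jump at 3 kb but leaves the slope on either side. Even after genomic DNA normalization, yeast run-on signal falls with ORF length more steeply than Pol II ChIP signal does. ChIP has no run-on labeling step, so treat the excess as an artifact that pushes short genes up your table.

Go back to the unshifted values and proceed as follows.

1. Confirm that each genomic DNA signal came from the same membrane as its run-on. Normalize and average the replicates, without dividing by length.
2. Take coding-region values from your galactose ChIP, preferably on the same probes.
3. Convert both datasets to log2, then to z-scores over shared genes. Record the run-on log2 mean and standard deviation (SD).
4. Split the genes at 3 kb. In each group, fit a lowess curve of z-score against length L for each assay, using a 20% span and widening it if the fit is noisy.
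5. Compute bias(L) = run-on curve(L) − ChIP curve(L). The fold error is 2^(bias × SD). If the curves agree, no correction is needed.
6. Compute corrected log2 rate = (run-on z − bias(L)) × SD + mean, then back-transform and sort.

Use the curves because individual ChIP values also count inactive polymerases, and you want to preserve each gene's own run-on behavior.

The new length trend should follow ChIP, with no extra jump at 3 kb. Also compare Spearman correlations with independent Pol II occupancy and H3K36me3 before and after. That check matters because the approach comes from one yeast platform, assumes the ChIP trend is real, and has not had its own benefit isolated. In your legend, note that rates assume uniform elongation speed and that double-stranded probes include antisense transcription.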